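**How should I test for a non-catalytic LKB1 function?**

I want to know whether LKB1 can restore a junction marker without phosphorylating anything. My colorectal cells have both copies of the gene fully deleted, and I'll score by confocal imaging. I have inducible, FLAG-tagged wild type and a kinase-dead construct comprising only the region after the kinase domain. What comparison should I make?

**Best answer**

Whenever a disabled protein stands for zero, ask whether it still works slightly, since a sensitive response can magnify a remnant. LKB1 K78I reportedly keeps about 10% activity, probably explaining why it restores transcription and anti-PD-1 sensitivity while failing to slow tumours. Its users need an inactive allele such as D194A.

But a remnant requires an active site. Your construct has none, and your cells supply no other LKB1.

Do the ordinary rescue: empty vector, wild type and your construct, at matched protein levels. Rescue by the construct shows independence from LKB1 catalysis. Failure is inconclusive, because the missing domain also binds partners.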